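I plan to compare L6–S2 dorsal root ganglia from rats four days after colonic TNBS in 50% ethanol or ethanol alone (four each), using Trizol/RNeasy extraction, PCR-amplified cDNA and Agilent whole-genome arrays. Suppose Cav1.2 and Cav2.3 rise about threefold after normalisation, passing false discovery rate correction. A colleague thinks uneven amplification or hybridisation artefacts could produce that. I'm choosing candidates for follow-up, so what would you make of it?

On its face, colitis has raised both calcium channel transcripts in the ganglia supplying the colon. My worry was that PCR amplifies some sequences better than others and that some probes hybridise better than others, so let me see whether either could give you threefold.

Those biases mostly belong to the sequence. You're comparing each transcript with itself, using the same protocol and probe in both groups, so they should largely cancel in the ratio. What about an erratic reaction or a blemish on an array? That would affect an individual sample, inflating the variance and making it harder to pass false discovery rate correction. Overall brightness differences are handled by normalisation. To mislead you, the error would have to favour these particular genes consistently in the four TNBS rats over the four controls, and nothing in your plan suggests that it would.

So I'll drop my objection. The increase is very probably real, even if the exact fold change is approximate, and I'd take both Cav1.2 and Cav2.3 forward.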